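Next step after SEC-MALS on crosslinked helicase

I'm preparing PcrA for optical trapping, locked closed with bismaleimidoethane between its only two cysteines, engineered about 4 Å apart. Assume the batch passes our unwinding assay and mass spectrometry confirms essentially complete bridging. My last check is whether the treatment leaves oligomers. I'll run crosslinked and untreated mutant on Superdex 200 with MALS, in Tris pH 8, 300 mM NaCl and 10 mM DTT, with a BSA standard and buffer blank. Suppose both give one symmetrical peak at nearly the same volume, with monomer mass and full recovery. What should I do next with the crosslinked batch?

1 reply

The species you most need to exclude is two PcrA molecules joined by the linker, so consider whether this run could miss it. A monomer of roughly 80 kDa and a dimer of 160 kDa both sit comfortably within the Superdex 200 range. Scattering scales with mass as well as concentration, so a few percent of dimer should show ahead of the main peak. Full recovery also argues against much aggregate lodging on the column.

Could 10 mM DTT erase the evidence? It would with a disulfide-containing linker, but bismaleimidoethane makes thioethers, which DTT does not reduce. Maleimide adducts can exchange with free thiols by retro-Michael chemistry, although for this kind of adduct that generally takes days, against an hour or less on the column. DTT could break dimers formed through leftover cysteines, but your only two are already occupied, according to the mass spectrum. There is very little thiol available to make such dimers.

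Weak noncovalent association could be suppressed by 300 mM salt or by dilution during the run. However, a peak that gives usable MALS is typically around micromolar, while trapping usually uses nanomolar protein or less. Lower salt would have to strengthen association enormously to offset that further dilution, and nothing here suggests that the treatment has made the protein sticky.

Nor would the nearly identical elution volumes make me doubt the closure. The linker adds about 220 Da, some 0.3 percent of the mass, and rotating a domain need only change the hydrodynamic radius slightly. Your evidence for bridging comes from mass spectrometry, and your evidence for function comes from unwinding. With the cysteines held so close together, the second maleimide meets its intended partner far more readily than another protein, so monomer is also the chemically expected outcome.

On those results I would be very confident that the batch is suitably monomeric. Take it on to the optical trap and start collecting data.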